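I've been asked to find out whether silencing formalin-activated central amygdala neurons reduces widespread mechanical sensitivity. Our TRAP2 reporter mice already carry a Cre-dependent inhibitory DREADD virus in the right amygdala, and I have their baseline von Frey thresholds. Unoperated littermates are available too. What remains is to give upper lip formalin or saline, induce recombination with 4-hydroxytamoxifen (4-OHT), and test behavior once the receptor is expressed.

I need to put 4-OHT about five hours after the lip injection, so a 9:30 injection means a 14:30 dose. That decision determines which neurons I eventually silence. One hour is tempting because Fos peaks then, but restraint and puncture also activate this region. Their CreER lingers and the drug acts for hours, so those cells could carry the DREADD permanently. No subtraction of saline counts would remove it from them. Saline labeling should still be elevated at two hours and close to background at five, while formalin activity continues.

Here is my order of work.

1. I'll check the delay in littermates, since the evidence is thin and the direct timing support comes from TRAP1. I need formalin and saline at two and five hours, plus 4-OHT alone. I'll take the delay that brings saline near that baseline with formalin still high, even at the cost of fewer cells.
2. Every cohort gets five days of habituation and single housing from three days before labeling until one day after. I'll avoid general anesthesia during labeling because it activates central amygdala neurons.
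3. I'll make fresh 4-OHT at 5 mg/mL in saline with 5% DMSO and 5% Tween-80, and give 50 mg/kg intraperitoneally. That is 0.25 mL for a 25 g mouse. Switching to oil would mean rechecking the delay.
4. I'll count reporter cells by hemisphere and subdivision at matched rostrocaudal levels, expecting the most labeling in the right capsular division.
5. After confirming that treatment leaves primary visual cortex labeling unchanged, I'll divide each mouse's amygdala density by its cortical density.
6. I'll confirm that formalin ratios exceed saline ratios, with mice as replicates, before interpreting behavior.

Waiting favors neurons active during the transition to sensitization, which suits my question. To silence cells involved only in acute pain, I would need an earlier dose.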